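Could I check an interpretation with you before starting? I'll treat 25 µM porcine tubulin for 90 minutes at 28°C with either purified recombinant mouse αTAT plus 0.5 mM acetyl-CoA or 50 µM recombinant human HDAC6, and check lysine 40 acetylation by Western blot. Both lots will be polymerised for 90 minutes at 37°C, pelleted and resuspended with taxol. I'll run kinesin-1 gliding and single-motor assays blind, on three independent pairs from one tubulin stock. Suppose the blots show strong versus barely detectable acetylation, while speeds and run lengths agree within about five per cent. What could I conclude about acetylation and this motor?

If your result turned out to be a false negative despite convincing blots, I would look first for something the lysine 40 antibody cannot see. One candidate is a second difference between the lots, such as detyrosination or polyglutamylation, both of which can influence kinesin. However, both lots come from one stock, and neither αTAT nor HDAC6 catalyses those changes. You would need a contaminating activity in a purified enzyme to modify much of the tubulin, and its effect would then have to cancel an acetylation effect in both speed and run length, across three pairs. That is very unlikely. Enzyme carried over with the microtubules would need a similarly fortunate cancellation, and pelleting and dilution into the assay remove most of the free protein.

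The other candidate is that the microtubules the motor meets differ less than the blots suggest, since a strong band does not give the fraction acetylated. To hide a substantial effect, the αTAT lot would have to be only sparsely modified, or polymerisation would have to exclude acetylated dimers. Neither is likely. Acetylated tubulin polymerises well, porcine brain tubulin is already appreciably acetylated, and αTAT has excess acetyl-CoA and a further 90 minutes with its preferred substrate, the polymer. The HDAC6 lot has no acetyl donor with which to regain the mark. Blotting the final pellets would document the contrast directly.

You could therefore conclude that lysine 40 acetylation, on its own, has no appreciable direct effect on kinesin-1 speed or run length on these taxol-stabilised microtubules, to within roughly your five per cent agreement. That fits the position of lysine 40 in the lumen, away from the motor's binding site on the outer surface. The conclusion does not cover landing rate or behaviour under load, and it leaves open indirect effects in cells through other proteins or microtubule stability.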